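Filament testing is meant to find the lightest touch that makes a rat pull away. A series designed for paws can run out before reaching that point on the chin of a rat busy eating. The chin can feel, but showing this often takes stronger filaments.

The general point is that thresholds belong to targets. Carry a test range from one to another, and a working system may appear silent.

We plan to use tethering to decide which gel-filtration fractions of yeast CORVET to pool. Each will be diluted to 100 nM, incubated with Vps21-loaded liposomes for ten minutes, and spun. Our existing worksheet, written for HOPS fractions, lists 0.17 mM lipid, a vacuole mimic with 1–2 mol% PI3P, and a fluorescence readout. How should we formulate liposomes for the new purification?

The worksheet offers an input level that has proved itself only on a different target. Match the parts:

| Touch test | Fraction test |
|---|---|
| Paw | HOPS |
| Chin | CORVET |
| Filament force | PI3P content |
| No withdrawal | No extra pelleting |

**Prediction:** With the worksheet's lipids, active fractions could look as empty as inactive ones, and we might throw them away.

**What the analogy cannot supply:** CORVET needs about 10 mol% PI3P, five to ten times the listed amount. It also needs the right background, since dilinoleoyl PC/PE alone fails even at that level.

**What to make:** Replace some PC with PI3P, giving these amounts in mol%:

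- Use dilinoleoyl PC at 37.6, PE at 18, PS at 4.4 and PA at 2.
- Add soy PI at 18 and long-chain PI3P at 10.
- Finish with ergosterol at 8, diacylglycerol at 1 and fluorescent PE at 1.

Pool the fractions that tether above buffer-only and Rab-free controls.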